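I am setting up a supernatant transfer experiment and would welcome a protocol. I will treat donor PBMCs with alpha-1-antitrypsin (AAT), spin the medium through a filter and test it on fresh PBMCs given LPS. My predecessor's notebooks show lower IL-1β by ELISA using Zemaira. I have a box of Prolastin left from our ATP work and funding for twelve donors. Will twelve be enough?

Your choice of vial matters more than your donor count, because Prolastin will probably give little or no suppression. The effect goes with a free thiol at Cys232. Zemaira's purification includes a reducing step, while Prolastin is thiol-poor and remains so after buffer exchange. Your ATP experience points the wrong way, since oxidized AAT is the effective form with that stimulus.

Start by getting some known active material and checking how each product was manufactured. Buffer-exchange every lot, run a fluorimetric thiol assay, and divide the blank-subtracted molarity by the protein molarity. A 4 mg/ml solution is about 77 µM. To confirm which residue differs, label unreduced protein with iodoacetamide, digest it with trypsin and compare alkylated Cys232 peptides by mass spectrometry. Tell the facility to skip its customary reduction, or the difference will vanish.

For the transfer, give PBMCs 4 mg/ml AAT for 30 minutes. Leave out serum, which has its own AAT and antioxidants. Pass the medium through a 3 kDa filter and read its thiols straight away. Expect several micromolar in active filtrate, but rely on your reference lot because no threshold has been validated.

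Then put fresh cells in each filtrate with 1 µg/ml LPS for six hours, testing both products in every donor. Add filtrates from untreated cells, from cells given oxidized AAT and from AAT without cells. None should suppress, and if the last does, suspect carryover. Keep your ELISA, as IL-1β mRNA, TNF, IL-6 and IL-8 are unlikely to move.

Let this pilot set your donor number. If Prolastin is inactive, proceed with the thiol-rich lot and keep Prolastin for comparison.

The evidence is thin and the mediator unknown. Oxidation also damages methionines and elastase inhibition, so a causal claim needs selective thiol blocking and an attempted rescue by reduction followed by reductant removal. None of this ranks the products clinically.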